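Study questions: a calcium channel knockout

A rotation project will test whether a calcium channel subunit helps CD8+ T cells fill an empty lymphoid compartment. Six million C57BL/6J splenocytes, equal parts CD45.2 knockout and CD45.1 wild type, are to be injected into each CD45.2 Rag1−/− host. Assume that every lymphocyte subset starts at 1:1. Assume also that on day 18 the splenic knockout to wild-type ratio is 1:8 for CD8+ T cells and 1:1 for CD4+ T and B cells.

**1. Would this establish a CD8-specific requirement?**

No. With these strains and hosts, CD45.1 CD8+ cells dominate the day 18 spleen severalfold even without a mutation. CD4+ T and B cells show no such skew, so their balance is no reassurance.

**2. What should the student add?**

Add a simultaneous group receiving CD45.2 wild-type littermate cells, with identical competitors, hosts, sex and dose. Score each mouse as L = log2(harvest ratio/input ratio), with CD45.2 on top. Then try subtracting the control mean from the knockout mean, here −3. A control at −3 would leave nothing, whereas one at −1 would leave −2, a fourfold deficit.

**3. "How much can I trust that subtraction, and what if it doesn't hold up?"**

It is an unproven first correction, valid if the strain and gene effects multiply. Test it with CD45.1 knockout against CD45.2 wild-type cells, again with a wild-type baseline. If the corrected deficit follows genotype, credit the gene. Otherwise, set that estimate aside, transfer CD45.2 knockout and littermate cells into separate matched CD45.2 hosts, and report recovery without competition.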